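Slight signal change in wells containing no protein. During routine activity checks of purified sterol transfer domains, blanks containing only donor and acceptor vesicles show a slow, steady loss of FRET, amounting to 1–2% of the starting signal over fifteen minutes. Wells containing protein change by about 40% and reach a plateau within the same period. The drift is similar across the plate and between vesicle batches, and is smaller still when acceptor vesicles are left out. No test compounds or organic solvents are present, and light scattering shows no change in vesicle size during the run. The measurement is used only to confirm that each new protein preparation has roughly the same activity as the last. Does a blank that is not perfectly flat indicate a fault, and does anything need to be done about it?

No, this is normal background, and nothing needs fixing. Sterols move spontaneously between vesicles at a low rate, which fits the smaller drift without acceptors. The remainder is probably slight photobleaching or temperature settling. At no more than a twentieth of the protein response, it will not affect your comparison.

- Keep a blank on each plate, subtract its trace, and investigate only if it climbs well beyond its usual range.
- Run an aliquot of a known good preparation alongside each new one, at the same concentration.
- Compare initial rates or half-times, because a less active preparation can still reach the same plateau.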